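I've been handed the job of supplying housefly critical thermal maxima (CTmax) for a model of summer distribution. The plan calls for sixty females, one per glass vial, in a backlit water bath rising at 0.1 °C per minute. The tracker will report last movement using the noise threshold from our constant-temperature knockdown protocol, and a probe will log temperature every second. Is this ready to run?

What stops me is that a calibration is moving from one kind of run to another, and I'm asking it when something happens for the last time. A detector can end the record too soon by overlooking faint events, or too late by accepting just one false event. I have no reason to think that their balance survives the move.

In my bath, overlooked twitches would lower CTmax, and a drifting speck would raise it. A speck twenty minutes after coma adds 2 °C, and the model would then put flies in places too hot for them.

Logic won't tell me the sign, but the limited evidence says that a static threshold can make ramp CTmax too high, even while scoring static knockdown far too early. False detections after coma probably take over. So it isn't ready until the ramp has its own validation. I'll send dead flies through a full run to set the noise threshold, subtract it from activity summed in 15-second bins, and zero the negatives. Then I'll score a subset by eye and find the sign of automated minus manual before the modellers get any numbers.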